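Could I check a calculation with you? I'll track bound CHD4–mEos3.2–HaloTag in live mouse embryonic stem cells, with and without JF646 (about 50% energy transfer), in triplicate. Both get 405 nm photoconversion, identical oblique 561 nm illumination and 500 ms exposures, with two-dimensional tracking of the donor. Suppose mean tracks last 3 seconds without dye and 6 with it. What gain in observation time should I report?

From the cell's side, the dye condition adds a ligand incubation and washes before the same violet and yellow-green illumination. If that handling, or light absorbed by JF646, stressed the cells enough to make CHD4 stay on chromatin longer, you could mistake altered binding for improved photostability. It would have to be a large effect to double the track length. HaloTag labelling with this dye is generally well tolerated, both groups carry the same fusion, and the illumination is matched, so I think that unlikely. Giving the no-dye cells the same medium changes would remove the remaining handling difference.

From the molecule's side, a track ends when the donor bleaches, goes dark or falls below detection, or when CHD4 leaves. Energy transfer shortens the time the donor spends excited, giving it fewer opportunities to bleach per second. At 50% transfer, roughly halving that rate is physically reasonable. The cost is a donor about half as bright, which could reduce localisation precision or break tracks. However, 500 ms exposures collect plenty of light from bound molecules, and broken tracks would tend to shrink your gain. Unbinding and drifting out of focus would also limit it. Those losses are already included in the durations you measure, so they need no correction when the quantity of interest is observation time.

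Report a twofold gain in mean observation time, from 3 to 6 seconds. That is a 100% increase, or about 6 versus 12 frames per track, assuming back-to-back exposures and the same tracking settings. Describe it as longer tracking of bound CHD4 under these imaging conditions. It does not by itself mean that CHD4 stays bound twice as long, or that each donor yields twice as many photons.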